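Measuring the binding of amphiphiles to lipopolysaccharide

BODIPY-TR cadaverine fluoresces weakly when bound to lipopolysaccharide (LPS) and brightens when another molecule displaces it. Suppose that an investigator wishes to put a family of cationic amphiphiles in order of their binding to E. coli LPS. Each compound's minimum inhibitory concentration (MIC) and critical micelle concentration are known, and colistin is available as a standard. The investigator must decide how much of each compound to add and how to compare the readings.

The customary approach of dosing high to reach a plateau can understate binding. Monocationic α-hydrazido acid amphiphiles give a signal that rises to about the MIC and falls at two to three times the MIC, even below their critical micelle concentration. The loss ranges from about a quarter to a very large share, enough to distort a ranking. How far this extends to other families is unknown, so the range is established compound by compound.

Titrate from one eighth to four times the MIC, with and without LPS. Express the response as 100 × (F − F0)/(Fref − F0), where F is the sample, F0 is LPS plus probe, and Fref is that mixture with 60 µg/mL colistin.

A rising or level curve with a flat LPS-free control is usable throughout. A fall confined to LPS samples calls for working below the peak, and a fall in both series calls for lower doses or another assay. When this check is impractical, first try one eighth to one times the MIC. Report all points, omit falling ones from fits, and rank on the rising portions at equal molarity.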